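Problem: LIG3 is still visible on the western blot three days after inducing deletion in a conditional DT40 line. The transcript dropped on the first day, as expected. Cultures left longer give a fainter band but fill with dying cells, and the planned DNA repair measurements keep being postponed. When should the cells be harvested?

Choose the harvest by ligase activity, even if the band remains. Activity collapses by days 2 to 3 and apoptosis starts near day 4, so waiting for a blank lane wastes the usable interval.

Collect induced and control cells daily through day 5, plus day 3.5, and score apoptosis. Incubate 0.5 to 2 µg of dialyzed whole-cell extract with 50 ng of linearized, cohesive-ended plasmid for one hour at 25°C in 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP and 1 mM DTT. Deproteinize, run an agarose gel, and compare products/(products + linear substrate) with diluted control extract. This reaction mainly reports LIG3, although LIG1 and LIG4 support repair in living cells.

Depleted extract should stay inactive at 5 µg and recover with about 5 ng of purified LIG3. Measure repair once activity bottoms out and before death rises, usually on days 3 and 3.5. Results from other labs are mixed, so confirm this schedule in your line.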